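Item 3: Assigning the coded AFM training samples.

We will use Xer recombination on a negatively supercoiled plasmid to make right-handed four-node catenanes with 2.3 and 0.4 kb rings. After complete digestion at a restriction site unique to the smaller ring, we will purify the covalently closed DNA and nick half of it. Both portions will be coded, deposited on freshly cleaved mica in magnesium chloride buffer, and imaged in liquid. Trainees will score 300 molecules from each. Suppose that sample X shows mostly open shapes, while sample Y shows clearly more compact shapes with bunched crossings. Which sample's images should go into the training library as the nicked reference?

Start by following the DNA through the preparation, because what reaches the mica determines how the shapes should be read. Recombination produces two interlinked rings. Cutting the 0.4 kb ring turns it into a short linear piece, which slides out of its partner. Purifying the covalently closed DNA therefore leaves free, unknotted 2.3 kb circles. The four catenane crossings are gone, so they cannot explain the bunching in either sample.

Next, ask whether the surviving circle is still supercoiled, since otherwise nicking would change little. A typical 2.7 kb plasmid carries roughly fifteen negative supercoils. Xer recombination uses about four, and the larger ring should inherit most of the remainder. The restriction enzyme never cuts that ring, so its supercoils stay trapped and make it wind around itself. A nick lets one strand swivel about the other, releasing the strain and allowing the circle to open.

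The surface deserves a thought too, because adsorption can alter shapes. Magnesium holds DNA on mica fairly gently, allowing relaxed circles of this size to spread with few crossings. Some supercoiled molecules may also look open, and some nicked ones will cross themselves by chance. These effects make the populations overlap, but give no good reason for their order to reverse when both are deposited in the same buffer. Likewise, accidental nicking would only add open shapes to the untreated portion. With 300 molecules each, a clear difference is unlikely to be a sampling accident.

Put sample X into the library as the nicked reference. Label its images as nicked 2.3 kb circles, since the digestion has unlinked the catenanes. I am confident in this assignment.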